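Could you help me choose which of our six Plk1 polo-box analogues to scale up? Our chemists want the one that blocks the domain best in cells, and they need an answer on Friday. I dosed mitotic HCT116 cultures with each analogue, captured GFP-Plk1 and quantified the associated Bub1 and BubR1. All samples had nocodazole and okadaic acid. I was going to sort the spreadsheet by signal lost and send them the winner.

Those bands fade through both competition and lost Cdk1 priming, probably because Plk1 helps keep Cdk1 active. Indirect loss can reach half or more despite your additives, potentially reordering your analogues.

Before choosing, reblot for self-primed PBIP1/CENP-U. Normalize its background-subtracted phosphorylated band to captured GFP-Plk1, divide by the vehicle ratio, and rank lowest first, provided input phosphorylation holds. Retest the leaders with binding-competent Plk1 mutants verified to resist each analogue, where PBIP1 recovery should stay near vehicle levels. Experience elsewhere is mixed, so probe BubR1 there too to check for indirect loss.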